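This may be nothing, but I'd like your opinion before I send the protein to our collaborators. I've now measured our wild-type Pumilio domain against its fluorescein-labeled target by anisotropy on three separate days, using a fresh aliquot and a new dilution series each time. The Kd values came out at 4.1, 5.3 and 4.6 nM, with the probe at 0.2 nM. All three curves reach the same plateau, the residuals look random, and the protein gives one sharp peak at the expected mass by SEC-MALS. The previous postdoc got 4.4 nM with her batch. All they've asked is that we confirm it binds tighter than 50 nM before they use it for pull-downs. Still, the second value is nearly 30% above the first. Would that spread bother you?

No, that spread wouldn't bother me, and I'd send the protein. Your values average 4.7 nM with a standard deviation of 0.6 nM, which is ordinary variation for independent dilution series. They agree with the previous batch, and even the highest is about ninefold below the 50 nM cutoff. The probe is well below the Kd, and the consistent plateaus, random residuals and SEC-MALS all support a well-behaved preparation.

Tell your collaborators that the Kd is 4.7 ± 0.6 nM (mean ± SD, three independent experiments), and include the target, assay buffer and temperature. Ship small aliquots on dry ice, with the concentration and storage buffer noted, so they can thaw a fresh one for each pull-down.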